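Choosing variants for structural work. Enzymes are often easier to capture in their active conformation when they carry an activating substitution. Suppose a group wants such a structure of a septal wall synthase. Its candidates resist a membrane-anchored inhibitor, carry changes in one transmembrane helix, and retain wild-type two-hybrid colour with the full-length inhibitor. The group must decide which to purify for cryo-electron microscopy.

These candidates may not be activated at all, because full-length colour can persist after native recruitment is lost. Before purifying anything, make native-locus mutants and score marked division rings for fluorescent inhibitor, confirming that the fusion is intact and comparably abundant. Retest binding with only the segment sufficient for localization, if a stable one exists. Set aside variants showing lost localization, weaker segment binding and normal length without inhibitor, and pursue those producing short cells. Evidence for this masking is limited, so check each candidate.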